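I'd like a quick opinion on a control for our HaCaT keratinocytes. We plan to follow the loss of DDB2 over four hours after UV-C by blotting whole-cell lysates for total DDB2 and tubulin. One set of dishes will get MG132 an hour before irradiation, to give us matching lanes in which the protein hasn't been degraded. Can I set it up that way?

Yes, you can. MG132 pretreatment becomes a concern when you measure UV-induced DDB2 ubiquitylation, which it can suppress. Labs disagree on that effect, so a ubiquitin blot would call for checking drug against vehicle, with and without UV. Your readout is total DDB2, however, and the drug's only job is to prevent degradation. That purpose is served whether or not the surviving protein carries ubiquitin. Add MG132 as planned, keep it on through the four hours, run vehicle dishes alongside, and quantify DDB2 against tubulin.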